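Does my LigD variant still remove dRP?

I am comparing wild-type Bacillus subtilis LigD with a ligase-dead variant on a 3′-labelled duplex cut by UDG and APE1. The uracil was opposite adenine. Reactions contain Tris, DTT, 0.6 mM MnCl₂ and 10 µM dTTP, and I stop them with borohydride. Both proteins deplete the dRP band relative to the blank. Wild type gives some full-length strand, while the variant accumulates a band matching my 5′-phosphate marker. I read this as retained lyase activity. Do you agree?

Yes, that is the natural reading. This assay can mislead when LigD has no means of filling the one-nucleotide gap, since the B. subtilis enzyme then shows essentially no release. Your mixture contains manganese and dTTP, the correct partner for the template adenine, so that obstacle is absent and you can keep your conditions.

Quantify the lanes in the ordinary way. Total the 5′-phosphate, adenylated and ligated products, then divide by that total plus the surviving dRP substrate. Use the blank to allow for spontaneous loss and for full-length DNA that was never cut. Make sure the wild-type sealed product withstands alkali, and include it, or the variant will look artificially efficient.

Accumulation of the 5′-phosphate strand is what you would expect from a protein that removes the sugar but cannot seal the nick. Losing ligation need not abolish lyase activity. The routine check against a contaminant is to trap the protein on the DNA with borohydride and see the adduct shift after tag removal. A claim of equal rates would also need a time course.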